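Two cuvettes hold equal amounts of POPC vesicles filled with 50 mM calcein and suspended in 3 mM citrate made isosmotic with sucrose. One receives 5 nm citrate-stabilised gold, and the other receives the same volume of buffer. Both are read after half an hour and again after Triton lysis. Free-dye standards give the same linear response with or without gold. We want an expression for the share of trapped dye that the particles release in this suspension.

Subtract the buffer cuvette's reading first, because it contains the signal that would have appeared without particles. The rest follows from how calcein fluoresces.

Concentrated dye inside vesicles is self-quenched and gives a small signal q per molecule. Escaped dye gives a larger signal b. With N molecules in total, M still trapped in the blank, and background B,

Fblank = B + qM + b(N − M).

If gold frees a fraction x of those M molecules, each gains b − q, so

F − Fblank = xM(b − q).

Triton frees them all, so after correcting for dilution,

FTriton − Fblank = M(b − q).

Dividing gives

percentage release = 100x = 100 × (F − Fblank)/(FTriton − Fblank).

Had the outside solution contained 100 mM NaCl, x could include leakage requiring both salt and gold. That contribution would be missing from the blank and would survive subtraction, calling for a repeat with a non-ionic osmolyte. These cuvettes already use sucrose in dilute buffer, so no such term arises. Report 100x directly as the particle-induced release in this medium.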